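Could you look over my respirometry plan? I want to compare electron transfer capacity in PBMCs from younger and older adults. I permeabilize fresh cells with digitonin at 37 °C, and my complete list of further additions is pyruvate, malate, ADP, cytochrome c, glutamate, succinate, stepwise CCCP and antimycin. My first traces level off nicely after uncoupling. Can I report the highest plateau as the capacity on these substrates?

Yes, you can. The time to distrust that plateau in permeabilized blood cells is when octanoylcarnitine has been added during uncoupled respiration on NADH-linked substrates, with or without succinate. At 0.5 mM it can lower flux, so subsequent readings underestimate capacity. Your additions include no octanoylcarnitine, so the usual reading applies and one chamber will give your answer.

1. Calibrate the oxygen sensor, account for instrumental background and record the number of cells in the chamber. Keep cell density similar in both age groups.

2. Permeabilize the cells, supply pyruvate and malate, and add saturating ADP. Follow with cytochrome c, noting any marked rise as a sign of outer membrane damage.

3. Add glutamate and succinate, and wait for a steady rate. This plateau gives the ADP-stimulated capacity, P.

4. Titrate CCCP in small steps until another step gives no further increase. Use the highest stable plateau for electron transfer capacity, E. Titrate every sample, since too little uncoupler leaves respiration restrained and too much inhibits it. Make sure oxygen does not become limiting.

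5. Add antimycin and let the trace settle. Subtract the remaining oxygen consumption from both plateaus, and express the corrected rates per million cells.

6. Calculate (E − P)/E as a plausibility check. Expect a small margin in PBMCs, very roughly a tenth, although this is a loose guide and donors vary widely. If E falls clearly below P, look at the CCCP dosing and check for drift before accepting the run.

Then compare the corrected E values between age groups, treating each donor as one observation. List the substrates alongside the result, because capacity is defined by the fuels supplied. Your existing traces can be analyzed in just this way, and your order of additions can stay as it is.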